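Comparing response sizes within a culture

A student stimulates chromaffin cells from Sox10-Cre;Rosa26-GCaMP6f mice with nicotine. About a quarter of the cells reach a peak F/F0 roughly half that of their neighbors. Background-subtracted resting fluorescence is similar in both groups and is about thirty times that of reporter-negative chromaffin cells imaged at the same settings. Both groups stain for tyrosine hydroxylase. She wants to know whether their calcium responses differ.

The natural first move is to compare peak F/F0 directly, and here it is sound. That comparison becomes unreliable when some cells barely express the indicator, as can happen with TH-Cre even on a Rosa26 reporter. Such cells can show much smaller ratios with normal kinetics, probably because autofluorescence makes up most of their baseline. The measured rise above baseline is scaled by G/(G + A), where G is resting indicator fluorescence and A is autofluorescence.

In this culture, both groups are thirty times brighter than cells without the reporter. The factor is therefore about 29/30 in each, which cannot explain a twofold difference between them.

The student should carry on with the ordinary analysis. She subtracts cell-free background, averages the prestimulus frames to obtain F0, and divides the peak by that value. She then summarizes amplitude, time to peak and half-width for each mouse, checking that the pattern recurs across animals. The smaller ratios can be read as smaller calcium responses, and physiological explanations are worth testing. Comparing nicotine with potassium depolarization, for example, would help distinguish a receptor difference from one further downstream.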